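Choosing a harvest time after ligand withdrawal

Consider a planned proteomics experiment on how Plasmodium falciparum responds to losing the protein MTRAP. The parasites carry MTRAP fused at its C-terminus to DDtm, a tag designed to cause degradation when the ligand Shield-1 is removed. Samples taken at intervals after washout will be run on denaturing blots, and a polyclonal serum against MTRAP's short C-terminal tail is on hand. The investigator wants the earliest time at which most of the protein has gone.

A time course can date a protein's disappearance only if the protein is visible at the start. In P. falciparum, the tail serum shows native MTRAP on denaturing blots but does not show MTRAP-DDtm. Choosing the first blank lane would therefore select the earliest sample, however much fusion it contained. Use an antibody against the thrombospondin repeats or the middle region of MTRAP. These regions lie away from the tag, and antibodies to either detect the full-length fusion.

Begin by establishing the starting band. Load untagged parental lysate next to lysate from tagged parasites maintained in 2 μM Shield-1, and probe replicate membranes with the tail serum and the chosen antibody. The serum should detect the parental protein. The chosen antibody should show a band, in tagged parasites only, at about the native apparent mass plus that of DDtm. When neither membrane shows this band, verify the chosen antibody before investigating integration and expression of the tag. A native-sized band in tagged parasites calls for a check for cleavage or untagged protein.

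Next, split a synchronised tagged culture, wash Shield-1 out of one half and keep it in the other. Sample both halves at each time, matching their stages so that developmental changes in abundance are not mistaken for degradation. Using loading-normalised fusion signals within the linear range, calculate:

Depletion = 1 − (washout signal / maintained signal)

Include serial dilutions of stabilised lysate to define the detection limit. If a tenfold dilution were the faintest detectable sample, for example, a blank lane would support roughly 90% depletion or more.

Fitting a degradation tag does not guarantee that the protein will fall. Set the required depletion in advance, and commit to proteomics at the earliest time that reaches it. If no time does, change the knockdown system.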